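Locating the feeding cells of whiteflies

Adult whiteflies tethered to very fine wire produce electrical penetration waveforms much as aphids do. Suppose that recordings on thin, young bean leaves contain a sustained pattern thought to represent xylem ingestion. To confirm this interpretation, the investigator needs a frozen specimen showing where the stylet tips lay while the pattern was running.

Arrange the leaf with the whitefly hanging beneath it, confirm that the pattern continues, and pour liquid nitrogen over the top surface. The blade protects the insect as the tissue freezes. A stream aimed at the insect itself is liable to tear it loose, removing the stylets that identify the cell.

Even with this protection, allow two or three attempts per specimen with stylets in place. That allowance comes from practical experience with small aphids on thin melon leaves, so check stylet retention and tissue preservation with a few whiteflies first.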